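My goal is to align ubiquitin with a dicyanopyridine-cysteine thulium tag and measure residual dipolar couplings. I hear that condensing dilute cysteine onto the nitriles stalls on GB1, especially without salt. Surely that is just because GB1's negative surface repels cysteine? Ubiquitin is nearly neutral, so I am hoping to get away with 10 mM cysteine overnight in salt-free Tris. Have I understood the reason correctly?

The stalling is real: on GB1, 10 mM cysteine overnight converts neither nitrile without salt, and just one with 300 mM NaCl. The explanation is less secure. Repulsion involving cysteine's own carboxylate is a plausible cause that need not be confined to GB1, while GB1's particular surface charge is another candidate. Neutrality therefore guarantees nothing.

Give your ubiquitin 0.5 M cysteine, 300 mM NaCl and 10 mM TCEP at pH 7.5 for 30 minutes, which works on GB1, ERp29 and maltose binding protein. Add thulium only after intact mass confirms the +208 Da double adduct.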